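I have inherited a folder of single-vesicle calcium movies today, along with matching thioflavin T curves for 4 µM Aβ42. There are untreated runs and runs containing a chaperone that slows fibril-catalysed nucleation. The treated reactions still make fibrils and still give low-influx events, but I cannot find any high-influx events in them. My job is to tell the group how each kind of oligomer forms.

Total loss bothers me, because primary production should continue. The chaperone might be neutralising a primary species while only partly reducing the secondary one. I will test for neutralisation on preformed aggregates.

For origins, I need separate counts of each kind. I will call one primary if it rises well before fibril mass, becomes scarce with 2% seeds, and survives an unrelated secondary-nucleation inhibitor. I will call it secondary if it rises with fibrils, dominates after seeding, and declines with that inhibitor. Until those agree, I can report only lost activity.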